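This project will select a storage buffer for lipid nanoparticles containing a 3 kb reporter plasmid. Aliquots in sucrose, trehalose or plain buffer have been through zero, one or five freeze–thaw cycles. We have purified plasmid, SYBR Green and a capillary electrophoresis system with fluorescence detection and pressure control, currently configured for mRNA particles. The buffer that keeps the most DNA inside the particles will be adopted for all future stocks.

A quick pass with the installed program could declare every buffer protective, because escaped plasmid overlaps the dye-stained particles at normal polarity under pressure. Success with mRNA does not carry over to this cargo.

**Separation.** All leakage measurements will use a neutrally coated capillary to suppress electroosmotic flow, with reversed polarity. We will begin at −10 kV and 0.6 psi forward (50 µm bore, 40 cm length), which should place escaped DNA well before the particles. If resolution is poor, we will adjust the voltage-to-pressure ratio.

**Verification.** The approach is not fully validated. Plasmid spikes in each buffer will establish peak identity, recovery, linearity and the detection limit.

**Endpoint.** Total DNA will come from aliquots treated for ten minutes with enough propanol (10–50%) for release to level off. Using matrix-matched calibration and dilution corrections, we will calculate percent retained = 100 × (1 − free/total). Raw area fractions are unsuitable because enclosed DNA fluoresces less.

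**Decision.** The highest retention after five cycles will determine the buffer. Normal polarity will serve only to compare particle subpopulations.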